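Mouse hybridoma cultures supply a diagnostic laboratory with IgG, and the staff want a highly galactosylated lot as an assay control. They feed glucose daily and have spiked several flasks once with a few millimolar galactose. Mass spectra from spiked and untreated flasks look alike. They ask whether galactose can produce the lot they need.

Glycans reflect the sugars available throughout secretion. A spike B beside n glucose feeds of size S contributes only B/(B + nS) of fed sugar, so a useful precursor can appear inert. Feeding f × S galactose plus (1 − f) × S glucose every time makes that share f. Retest at 10, 21, 42 and 83% by moles against glucose alone, lowering f if glucose runs out. Evidence from CHO cells is mixed and leaves ratio, dose and timing entangled, so check your hybridoma with matching galactose additions over full glucose too.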